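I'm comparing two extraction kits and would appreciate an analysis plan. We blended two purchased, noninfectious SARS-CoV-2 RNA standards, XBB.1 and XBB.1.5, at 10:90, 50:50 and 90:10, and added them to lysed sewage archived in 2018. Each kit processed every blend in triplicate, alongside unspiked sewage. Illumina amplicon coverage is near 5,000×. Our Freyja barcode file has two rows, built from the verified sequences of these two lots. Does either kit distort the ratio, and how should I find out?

You can use the ordinary barcode fit. With community samples, a split this close is risky because each lineage contains varied genomes that depart from its barcode and may share a relative's mutations. The resulting bias survives deep sequencing and escapes bootstrapping, which is why one would select and fit haplotypes from a full tree before totaling lineages.

Here, your two rows describe the very molecules you added, and the sewage predates the virus. Every genome present is already represented, so searching a tree has nothing to contribute.

1. Process both kits' reads identically. Align them to the reference, remove primers and mask bases under Phred 20.
2. Examine the unspiked sewage. Appreciable SARS-CoV-2 coverage there points to contamination, which you should resolve first.
3. Confirm good depth at the positions that distinguish the standards. There are few of them, so one failed amplicon could matter despite a high average. Exclude any regions the supplier lists as absent from either standard.
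4. Generate frequency and depth tables with `freyja variants`, then pass your custom file to `freyja demix` through `--barcodes`.
5. Check that each estimate roughly agrees with the raw allele frequencies at the distinguishing positions.
6. For every extraction, subtract the intended XBB.1.5 percentage from the estimated percentage. Plot these errors by kit and blend.
7. Report the mean error for each combination and the difference between kits, with confidence intervals based on the replicate extractions. Resampling reads would miss variation between extractions, and three replicates will reveal only fairly large effects.

If both kits deviate in the same direction, sequence the blends without extraction and recheck the stock concentrations, since mixing or amplification may be responsible. If only one kit deviates consistently, check its RNA yield and inhibitor carryover, then repeat that comparison with fresh aliquots.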